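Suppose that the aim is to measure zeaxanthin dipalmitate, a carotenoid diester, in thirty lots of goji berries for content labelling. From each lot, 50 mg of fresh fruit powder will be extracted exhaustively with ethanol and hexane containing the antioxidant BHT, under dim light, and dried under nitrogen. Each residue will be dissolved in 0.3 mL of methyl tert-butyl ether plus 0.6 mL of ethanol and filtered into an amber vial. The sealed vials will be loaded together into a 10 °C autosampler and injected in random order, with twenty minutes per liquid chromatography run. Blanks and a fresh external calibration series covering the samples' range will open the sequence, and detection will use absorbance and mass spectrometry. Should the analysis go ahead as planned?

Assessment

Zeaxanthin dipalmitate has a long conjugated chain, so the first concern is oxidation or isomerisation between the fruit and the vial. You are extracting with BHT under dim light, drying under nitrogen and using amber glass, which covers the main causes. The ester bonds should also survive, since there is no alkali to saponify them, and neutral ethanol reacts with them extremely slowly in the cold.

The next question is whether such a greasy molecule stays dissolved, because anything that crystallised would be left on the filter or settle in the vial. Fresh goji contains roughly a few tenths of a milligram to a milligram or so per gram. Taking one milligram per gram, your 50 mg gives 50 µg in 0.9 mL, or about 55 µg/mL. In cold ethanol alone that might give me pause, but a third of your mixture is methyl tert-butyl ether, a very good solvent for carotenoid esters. Still, you dissolve it at room temperature and then cool it, and thirty runs leave the last vial waiting about ten hours. Is that much ether enough for that long? If it is not, both detectors will see a depleted injection, and the opening calibration will give no warning.

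One could argue this either way from the solvent composition. It took measurements on the compound to show that its signal does tend to decline in a 10 °C tray, sometimes by half within a working day, while remaining stable near 20 °C. Slow crystallisation is suspected, which neither BHT nor amber glass would prevent. Late lots could therefore be badly underlabelled, whatever order you choose.

Go ahead only with the tray at 20 °C, keeping your existing protection against oxidation. Because the evidence is narrow and the loss probably varies with concentration, reinject one concentrated extract throughout the sequence and check its area for a trend. If that stays flat, I would be comfortable using the values for labelling.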